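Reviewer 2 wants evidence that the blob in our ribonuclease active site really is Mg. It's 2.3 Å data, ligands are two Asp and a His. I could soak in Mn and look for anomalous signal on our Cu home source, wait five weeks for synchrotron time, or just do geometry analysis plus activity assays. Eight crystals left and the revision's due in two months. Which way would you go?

I'd do the Mn soak at home now, add the geometry analysis, and book the synchrotron as a fallback. Mn gives about 2.8 anomalous electrons at Cu Kα, which is plenty for a well-occupied site. It shows that the site binds a Mg-like metal, though, so you still need the native data to argue what was there originally.

1. Check the existing model first. Mg should be octahedral, with oxygen distances near 2.1 Å and a B factor like those of its ligands. Distances near 2.4 Å suggest Na or Ca, and 2.8 Å suggests water. Loosen the metal restraints before measuring, and run CheckMyMetal.

2. Calculate a native anomalous map. His is a less common ligand for Mg, so the reviewer may suspect Zn, Mn or Ni. Zn and Ni are weak at Cu Kα, but at high occupancy would leave positive difference density over a modelled Mg.

3. Soak two or three crystals, one at a time, in mother liquor with 5 to 10 mM fresh MnCl2 replacing the Mg, starting with 30 minutes. Keep Mn in the cryoprotectant, avoid phosphate and citrate, and stay below about pH 8 to limit oxidation.

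4. Collect 360 to 720 degrees, keeping Friedel pairs separate. A peak above about 5σ at the site is convincing. Sulfur peaks provide an internal check, and an unsoaked crystal collected identically is your control.

5. Assay EDTA-treated, buffer-exchanged enzyme with no metal, Mg, Mn and Zn, which costs no crystals.

That leaves at least four crystals for the synchrotron. Use it if the soaks fail or the native site looks too heavy, taking a fluorescence spectrum and data either side of the relevant edge. Otherwise, resubmit with the site described as Mg, supported by geometry, Mn substitution and activity.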